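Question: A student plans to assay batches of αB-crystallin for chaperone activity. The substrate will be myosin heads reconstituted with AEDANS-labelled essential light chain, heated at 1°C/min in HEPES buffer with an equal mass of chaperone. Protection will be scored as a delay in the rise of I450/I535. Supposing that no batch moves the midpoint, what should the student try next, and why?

Model answer: The assay follows a tag on a detachable component, yet treats it as a measure of clumping by the whole particle. Once such a component detaches, its own structure determines the tag's signal, which can resemble burial without any clump forming. An agent that only prevents clumping would leave that signal unchanged.

The light chain is such a component. Adding more crystallin would probably achieve nothing, and active batches might be thrown away. Indeed, an equal mass can delay head aggregation by about 20°C while the dye transition stays put.

Limited spectra place the free labelled chain near 486 nm, against 491 nm on the heavy chain. The rising ratio therefore most likely records the chain coming off as the regulatory domain unfolds.

The student should first scan unheated free chain and reconstituted heads, exciting at 365 nm, and then put the free chain through the same ramp. It should start bluer and show no step. If so, the dye step should be assigned to probable release, and the batches scored again by light scattering, against heads heated without chaperone.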